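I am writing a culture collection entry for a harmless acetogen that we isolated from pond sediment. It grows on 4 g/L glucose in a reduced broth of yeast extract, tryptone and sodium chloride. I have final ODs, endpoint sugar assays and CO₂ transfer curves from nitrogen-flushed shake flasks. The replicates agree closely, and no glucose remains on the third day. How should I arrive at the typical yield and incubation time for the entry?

Those figures may describe your broth's metal content more than your isolate. Acetogens need a lot of iron, and when it runs out they can go on consuming sugar while making few new cells. Agreement between flasks and an empty glucose assay cannot exclude this. *Clostridium ljungdahlii* in the similar medium YTF takes about twice as long, and forgoes over a third of its biomass, unless about 20 µM iron(II) is added. Your isolate's needs are unknown, so I would proceed as follows.

1. Inspect the CO₂ rate and assay glucose during the run. Exponential acceleration ending in a sudden collapse indicates sugar exhaustion. A prolonged flat or sagging rate with glucose present suggests another limit. This is your most useful clue.
2. Inoculate glucose-free broth with washed cells. An early peak shared with this control comes from the complex ingredients.
3. Double the yeast extract, the tryptone, and both. If the rate flattens later, they probably carry the scarce nutrient.
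4. From one preculture, test iron and other candidates singly. Compare iron(II) sulfate and chloride at equal iron concentration to exclude the counter-ion. Turn to acidity and product inhibition if no addition helps.
5. If iron works, add 0, 5, 10 and 20 µM. Fit cumulative CO₂ at plateau onset, in mmol/L, as a + b × added iron. Leave out flasks that never plateau, since they give only lower bounds. The broth supplies about a/b µM, and you need to add (expected total CO₂ − a)/b µM. Base that total on your isolate's own fermentation balance.
6. Verify that this dose keeps the rate rising until glucose is gone, then measure yield and incubation time afresh.

Publish those values with the full recipe. Recheck the dose in sealed bottles if recipients will use them, because acetogens may refix more CO₂ there.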